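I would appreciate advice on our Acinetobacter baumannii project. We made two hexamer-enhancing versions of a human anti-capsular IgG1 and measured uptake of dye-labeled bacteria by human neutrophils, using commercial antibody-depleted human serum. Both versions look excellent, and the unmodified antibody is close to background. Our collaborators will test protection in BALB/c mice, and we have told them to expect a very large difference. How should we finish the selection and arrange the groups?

Your assay contained human complement, but your collaborators' animals will supply mouse complement. An unmodified IgG1 can sit near background in human serum and still promote uptake in mouse serum and protect mice. The large difference you promised may therefore shrink.

Ask them for BALB/c serum and put it into the selection assay at 2.5%. Mouse complement is often dismissed as weak, but this amount can support uptake by human neutrophils. Increase it only if a positive control is barely above background. Run 2.5% pooled human serum depleted of IgG and IgM on the same plate.

After verifying that the three antibodies bind equally, prepare twofold dilutions starting near 8 µg/mL. Coat the labeled challenge strain with antibody and serum for 20 minutes at 37°C. Add neutrophils at one per ten bacteria, shake for 30 minutes, and fix.

Each serum needs its own controls: no antibody, an irrelevant IgG1, and all three candidates in serum heated to 56°C for 30 minutes. Uptake lost on heating points to complement. Use confocal microscopy to establish that the bacteria are internalized.

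Plot mean neutrophil fluorescence without scaling to the parent, or you will hide any improvement it makes in mouse serum. Within each serum, the advantage is the parent concentration divided by the mutant concentration producing the same signal. Give a lower bound when the parent falls short throughout.

Let the mouse curves choose the animal candidate and the human curves indicate clinical promise. Prefer a version that works in both, and retest it in 5% normal human serum, which contains natural antibodies.

Your collaborators should include the parent at the mutant's dose and at roughly triple that dose, treating it as potentially protective. Have them record bacteremia and survival and analyze males and females separately. Those groups matter because the species effect rests on one pneumococcal antibody family and may differ for Acinetobacter. The mutant may well still win, and serum curves cannot establish a protective dose.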